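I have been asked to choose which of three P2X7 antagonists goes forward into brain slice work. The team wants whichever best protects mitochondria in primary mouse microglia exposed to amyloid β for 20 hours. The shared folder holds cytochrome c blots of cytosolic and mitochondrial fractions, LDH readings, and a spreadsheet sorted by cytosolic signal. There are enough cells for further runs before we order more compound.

My choice depends on how much cytochrome c leaves the mitochondria, and the cytosol only shows what then stays in the cell. Microglia appear to export it in microvesicles, with loading dependent on P2X7. An antagonist that reduces both release and export could therefore look useless in that spreadsheet. Low LDH would not rule this out.

Above all, I need mitochondrial loss against matched controls, meaning each compound, and vehicle, without amyloid β. I can start with the existing mitochondrial blots, then repeat as follows.

1. I will save every well's medium, spin it at 800 × g for 10 minutes at 4°C, and add the pelleted cells to the adherent harvest.
2. I will spin the supernatant at 10,000 × g, initially for 30 minutes, lyse the vesicles (V), and add 1 µg of carbonic anhydrase as a loading standard.
3. I will count the cells, titrate digitonin, and separate mitochondria (M) from cytosol (C).
4. I will blot known cell equivalents of all three for cytochrome c, since total vesicle protein cannot reveal cargo differences.
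5. I will divide M by a marker unaffected by treatment, such as COX IV, to get m, then calculate L = 100 × (1 − m_amyloid/m_control).
6. I will rank compounds by L(vehicle) − L(compound) in percentage points, with confidence intervals across independent preparations, and show C and V alongside.

Degradation or reduced synthesis could also lower M, so I must check that gains in C and V cover the loss. If they do, the change in (C + V)/(M + C + V) should support my ranking. Otherwise, I will assay the leftover medium and call L net depletion.

The export evidence is thin and may not extend to primary cells or antagonists. My vesicle blots will test that, with mitochondrial markers to flag contamination. If extracellular cytochrome c is negligible throughout, C/(C + M) will do.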